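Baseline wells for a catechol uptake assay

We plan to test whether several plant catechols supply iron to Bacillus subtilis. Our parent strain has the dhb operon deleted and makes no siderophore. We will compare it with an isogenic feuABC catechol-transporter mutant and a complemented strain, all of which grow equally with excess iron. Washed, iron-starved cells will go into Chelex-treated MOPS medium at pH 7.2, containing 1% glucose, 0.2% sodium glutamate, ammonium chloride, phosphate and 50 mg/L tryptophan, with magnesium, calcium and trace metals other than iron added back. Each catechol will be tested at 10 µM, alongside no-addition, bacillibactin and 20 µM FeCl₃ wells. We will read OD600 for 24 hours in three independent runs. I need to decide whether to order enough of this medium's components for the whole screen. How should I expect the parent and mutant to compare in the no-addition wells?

FeuABC can only give the parent an advantage if there is an iron complex for it to carry. Deleting the whole dhb operon removes both bacillibactin and its precursor, dihydroxybenzoate, so neither strain should make its own substrate. Washing iron-starved cells of that genotype leaves little reason to worry about carryover either.

The medium doesn't offer an obvious replacement. Glucose at about 55 mM and glutamate at about 12 mM are thousands of times more concentrated, or nearly so, than your test compounds, but they bind ferric iron weakly and aren't catechols. Tryptophan, at roughly 250 µM, is also well above your 10 µM additions, but it lacks the adjacent hydroxyls that make catechols good iron ligands, and I wouldn't expect B. subtilis to convert it into a useful amount of one. MOPS barely binds metals. Any iron kept soluble by these ingredients, or by organic acids released during growth, should enter through other systems, such as EfeUOB or the ferric citrate transporter, which both strains retain. Their equal growth with excess iron also argues against a general defect in the mutant.

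Residual iron is more likely to affect how high the baseline sits. At something like a hundred thousand iron atoms per cell and a few hundred million cells per mL, one OD unit needs on the order of 0.1 µM iron. Chelex treatment followed by adding salts back can easily leave tens of nanomolar, so visible growth without any addition would be unsurprising. That iron is equally available to both strains, though, and your no-addition and FeCl₃ wells already measure the room left for stimulation. The bacillibactin wells will show whether a transporter-dependent difference can be seen under those conditions.

I would expect the parent, mutant and complemented strain to give closely similar curves in the no-addition wells, with slower growth or a lower plateau than in 20 µM FeCl₃. I am quite confident about the similarity, and less so about the absolute OD, which may shift between batches of medium. Nothing here calls for a different recipe, so go ahead and order the components for the whole screen.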